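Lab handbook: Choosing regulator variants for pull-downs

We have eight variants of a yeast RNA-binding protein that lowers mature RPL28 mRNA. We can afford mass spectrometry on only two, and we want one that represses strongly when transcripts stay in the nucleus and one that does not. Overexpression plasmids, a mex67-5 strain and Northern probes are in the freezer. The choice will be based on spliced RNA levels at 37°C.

1. Put every plasmid and empty vector into mex67-5 rrp6Δ. With mex67-5 alone, the nuclear exosome can destroy retained mRNA even in the control, so strong and weak variants look alike and you may choose the wrong pair. Include wild type and both single mutants.

2. Grow selectively at 25°C to early log phase, take a baseline sample, and shift half to 37°C. The baseline reveals repression that precedes the block.

3. Pilot empty vector at 15, 30, 60 and 120 minutes. Harvest once old cytoplasmic mRNA has largely cleared but ample spliced RNA remains, because prolonged heat can deplete it even without Rrp6.

4. Measure spliced and unspliced RNA separately against SCR1, since decay affects both. Rank variants by 1 − S(variant)/S(empty vector), where S is normalised spliced RNA at matched strain, temperature and time.

5. Validate before booking the pull-downs, because the evidence is thin and results differ between labs. Deleting RRP6 should raise the blocked control, the unmodified regulator should lower it again, and in situ hybridisation should show nuclear retention.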